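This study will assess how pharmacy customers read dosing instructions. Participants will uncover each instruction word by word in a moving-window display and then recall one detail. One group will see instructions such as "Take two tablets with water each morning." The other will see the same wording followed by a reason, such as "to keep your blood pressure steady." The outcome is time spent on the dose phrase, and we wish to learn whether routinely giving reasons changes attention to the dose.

We will give the control instructions neutral endings matched in length to the reasons, and randomize participants between versions. Extra words alone can lower reading times on an earlier, identical phrase by roughly a quarter, despite a memory test on every trial. Against bare instructions, reasons could thus falsely appear to make customers skim the dose.

The primary contrast will compare log dose-phrase times between the matched arms, with participant and item random effects. Because the speedup is unverified for medical wording, a third randomized arm will read bare instructions for comparison with the neutral arm.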